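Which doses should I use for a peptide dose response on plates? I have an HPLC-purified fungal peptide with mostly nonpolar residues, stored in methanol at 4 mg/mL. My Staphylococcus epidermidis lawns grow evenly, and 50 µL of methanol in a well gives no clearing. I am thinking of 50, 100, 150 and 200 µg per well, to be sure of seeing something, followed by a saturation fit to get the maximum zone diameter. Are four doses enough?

Best answer: Your lowest dose already puts a hydrophobic peptide into the well at 1 mg/mL, and the series spans only fourfold. Such a compound can give a large zone at a tenth of that concentration while giving none where you plan to start. All four wells could be blank even if you have a good antibiotic.

Going much lower matters more than anything else, so begin with 0.05, 0.5, 5, 50 and 100 µg, adding 200 µg if you like. Bring each to 50 µL with methanol, retain your solvent control, and log mass divided by volume for every well.

Next, take the dose with the biggest zone and work outward by halving and doubling. If 5 µg were best and 50 µg blank, for instance, you would add 1.25, 2.5, 10, 20 and 40 µg. Set the wells a little more than one maximum zone diameter apart, wherever in the series that maximum occurred.

When a concentrated well shows nothing, repeat it with a working dilution of the identical stock as its neighbor. Clearing around that neighbor alone means you cannot blame the stock or the bacteria's susceptibility.

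Show every point on your graph, even the blanks, and quote three doses: the smallest that inhibits, the best, and the largest that inhibits. Skip the saturation fit if the response turns down, since it would predict clearing where there is none. If zones just keep growing, the usual analysis is fine over the tested interval.

To follow up a downturn, look for precipitate and try broth dilutions, scoring every tube. Activity in the strongest tubes would suggest trouble with delivery in agar, though that is only a clue. Limited solubility by itself would give a plateau, and the reason for a complete loss is unsettled. There is too little evidence to say how common it is, so let your own plates establish the range.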